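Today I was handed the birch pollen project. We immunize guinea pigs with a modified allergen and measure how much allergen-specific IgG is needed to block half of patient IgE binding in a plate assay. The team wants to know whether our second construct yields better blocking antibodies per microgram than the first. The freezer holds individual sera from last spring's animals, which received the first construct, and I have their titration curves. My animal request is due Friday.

I will request animals for both constructs, plus negative controls, and randomize them from one delivery. The first construct gets its original regimen, and everyone shares a facility, study period and interval from last dose to bleed.

Using last spring's sera as the comparator would save animals, but it would tie construct to cohort. Dividing by specific IgG corrects for antibody quantity, and sharing a plate corrects for assay conditions. Neither corrects for one cohort having made better antibodies. In rabbits, potency can move two- to threefold with the vaccine unchanged. That evidence is slim, and I don't know how it carries over to guinea pigs, but I can check.

I'll first see whether the old sera reproduce their old curves. If not, I suspect drift or storage damage. If they do, yet differ from the fresh first-construct group, I suspect cohort or lot.

For the actual decision, I'll fit one half-blocking concentration per animal and report the geometric mean ratio and confidence interval using only the newly immunized groups.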